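# When an NF-κB reporter and endogenous readouts disagree in aging stem cells

The percentage of reporter-positive cells can move opposite to other measures of a pathway. In one NF-κB GFP mouse line, the GFP+ percentage of fresh marrow hematopoietic stem cells (HSCs) is lower at 24 months than at 3 months. Yet endogenous readouts, measured separately, rise with age: Il6 mRNA and surface IL-6R and TLR4 in HSCs, and phospho-p65 in the broader stem and progenitor (LSK) population. The GFP+ percentage alone would therefore suggest that basal signaling declines when these proxies indicate a rise.

Percent positive counts cells that both exceed a detection threshold and lie within the cytometry gate, so it need not track average activity. Possibly, weak chronic signaling goes undetected while strongly activated old HSCs differentiate out of the gate. Alternatively, the old gate may fill with HSCs that express the reporter poorly, for example through transgene silencing.

Testing inducibility and colony formation is a workable way to characterize the reporter, but does not separate these explanations. Stimulation in culture induces GFP in most LSK cells at both ages. However, that population includes multipotent progenitors, whose response could hide silencing confined to HSCs. Likewise, GFP+ HSCs form fewer colonies on replating than GFP− HSCs, especially when old, but this does not show that they leave the gate in the animal.

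**What to do**

- Assess basal signaling in fresh cells with several endogenous readouts, such as those above. Read them together, since Il6 and the receptors have other regulators and LSK composition changes with age.
- Check your reporter by recording the GFP+ percentage while sorting total HSCs from untreated young and old mice, then measuring several NF-κB target transcripts, including Il6, in those cells. Opposite age trends mean that the percentage cannot stand alone.
- To test inducibility, culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4.
- To compare colony potential, plate 500 GFP+ or GFP− HSCs from each age in methylcellulose, and replate 5,000 cells after twelve days. Compare the second-round colonies twelve days later.

Whether the mismatch extends to other reporter lines or tissues isn't established. Multipotent progenitors show no clear mismatch, and the reporter remains useful for detecting acute stimulation in cultured LSK cells. For comparing basal signaling in HSCs across ages, rely on the endogenous readouts by default, and do not take a lower GFP+ percentage alone to mean less signaling.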